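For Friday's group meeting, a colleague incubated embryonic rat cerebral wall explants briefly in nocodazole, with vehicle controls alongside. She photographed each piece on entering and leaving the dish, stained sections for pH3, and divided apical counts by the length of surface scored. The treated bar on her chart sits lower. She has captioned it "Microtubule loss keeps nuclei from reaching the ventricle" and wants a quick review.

That caption could blame migration for a change in tissue shape. Brief nocodazole can thin the wall and stretch its apical edge about 1.2–1.3-fold, diluting mitoses per unit length by around a fifth. Not every lab sees this, so she should check her photographs. She needs to trace the edge between identical landmarks, divide the treated after/before length ratio by the vehicle ratio, and multiply each treated density by the result. Only the gap left on the redrawn chart should be discussed in terms of migration or mitosis.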